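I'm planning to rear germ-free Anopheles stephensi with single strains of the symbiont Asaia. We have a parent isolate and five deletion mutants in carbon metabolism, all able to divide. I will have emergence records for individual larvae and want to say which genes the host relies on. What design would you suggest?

Adult yield can look normal when a defective bacterium is supplied in abundance. That happens with E. coli β-oxidation knockouts in Aedes aegypti on fish food. Whether it happens with Asaia is open, so compare doses for all five mutants.

Run each strain, parent included, at a low inoculum and at about 10⁸ CFU/mL, and keep axenic controls. Try 10³ CFU/mL initially, plate it to confirm delivery, and go higher if the parent does not dependably produce adults. Give larvae equal food and log emergence, timing, stalling and death daily. Plate water through the experiment, and larvae too, including fourth instars, because emergence cannot separate scarce bacteria from unhelpful ones.

If a mutant falls short only at low dose while its counts stay normal, continue at that dose and complement the gene. If its counts drop too, try an intermediate dose and settle growth or colonization first. Matching results across doses give no sign of masking. Do not cross off any gene on the heavy dose alone.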